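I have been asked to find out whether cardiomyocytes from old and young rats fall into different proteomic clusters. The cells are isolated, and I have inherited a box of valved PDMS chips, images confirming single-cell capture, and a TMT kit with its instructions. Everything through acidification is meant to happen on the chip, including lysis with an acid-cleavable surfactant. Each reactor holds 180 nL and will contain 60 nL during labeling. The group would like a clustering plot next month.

The plot will only mean something if the reactors empty reliably, and the kit's quench puts that at risk. Hydroxylamine followed by formic acid can leave PDMS channels darkened and full of bubbles. With liquid displaced or trapped, I might cluster cells by how well their reactors drained. I will use an hour in Tris, whose primary amine mops up excess TMT. The triethylammonium bicarbonate (TEAB) buffer can stay, since Tris avoids the trouble even with it present.

Will it fit? The volume to add is current volume × target / (stock − target). Tris needs 60 × 50 / (200 − 50) = 20 nL, and acid doubles the resulting 80 nL to 160 nL. That leaves room, so this is my plan.

1. I will coat for one hour with 0.01% dodecyl maltoside, rinse and dry. An albumin coating would steal label.
2. I will leave protease inhibitors out of the digest so that cleavage is more complete.
3. I will label for one hour with TMT made up at the last moment in 10% acetonitrile and 100 mM TEAB, since PDMS loses neat acetonitrile quickly.
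4. I will add 20 nL of 200 mM Tris at pH 8 and shake for one hour. The kit's 15 minutes might not even cover mixing.
5. I will add 80 nL of 10% formic acid, incubate for 55 minutes at 40 °C, pool, and desalt on C18.

The hydroxylamine problem has no proven mechanism, and these Tris conditions may not be optimal, so I want a rehearsal without cells, photographed at each stage. Any bubbling or darkening means dropping the quencher and TEAB one at a time. An unlabeled peptide added after quenching should remain untagged, or I need more time or more Tris. Before clustering, I will also search with variable TMT and count complete labeling, since merely carrying a tag is too lenient a test.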